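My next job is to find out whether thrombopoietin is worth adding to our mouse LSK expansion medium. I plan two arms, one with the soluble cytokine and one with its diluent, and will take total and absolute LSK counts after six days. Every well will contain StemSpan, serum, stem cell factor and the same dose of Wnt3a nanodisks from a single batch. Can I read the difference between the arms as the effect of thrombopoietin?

Nanodisks make me pause, because empty phospholipid/apoA-I preparations increase total and LSK numbers in six-day mouse LSK cultures. That matters when loaded disks are compared with buffer and the whole gain is credited to their cargo.

Here, though, both arms get one batch at one dose, so their carrier exposure is identical. Only the cytokine varies, and I'm making no claim about what Wnt3a contributes. An empty-disk arm isn't needed for this question. I'll run the two arms as planned and report their difference as the effect of thrombopoietin in this medium.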